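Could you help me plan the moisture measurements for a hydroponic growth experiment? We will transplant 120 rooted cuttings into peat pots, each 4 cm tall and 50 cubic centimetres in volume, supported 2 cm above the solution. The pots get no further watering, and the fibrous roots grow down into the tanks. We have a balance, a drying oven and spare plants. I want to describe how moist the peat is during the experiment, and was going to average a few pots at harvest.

Moisture readings from pots like these can fall at opposite extremes, depending on whether each plant's roots form a wick. Surface tension draws wet roots together, and as few as three can keep peat above 70% water by volume. A harvest average would hide both the differences among pots and any early dry period.

Capillary rise in a fully wettable channel is about h = 15/r, with height and radius in millimetres. A channel of radius 0.5 mm between roots lifts water 30 mm, enough to cross your gap. Connected peat approaches a suction of only 0.1 kPa per centimetre above the liquid, so it nears saturation if supply matches losses.

1. Record the actual gap and pot height. Examine the roots where they hang, because lifting can stick them together.
2. Label each pot as having no roots in solution, separate roots, or a continuous wet bundle. This is the step that matters most.
3. Expect the first class to dry, perhaps below 30%, and the last to hold around 70% or more. Give the middle class no value until you have measured it. Plentiful roots alone do not guarantee a bundle.
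4. Sample every class present shortly after transplanting and again once established. Weigh, oven-dry and reweigh. Percent water is 100 × grams lost / 50 for your pots.
5. Report each class's frequency and moisture, stating whether roots made a capillary connection.
6. Part the bundles beneath a few spare pots and see whether they become drier than untouched ones.
7. Compare plant weights among classes, since very wet peat holds little air. Compaction could also explain any difference.

These percentages are thinly supported, and not every pot necessarily becomes wet. Expect less wicking with taproots, wider gaps or water-repellent peat. Keep the solution below the pots during refills, because contact can wet them whatever their roots do.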